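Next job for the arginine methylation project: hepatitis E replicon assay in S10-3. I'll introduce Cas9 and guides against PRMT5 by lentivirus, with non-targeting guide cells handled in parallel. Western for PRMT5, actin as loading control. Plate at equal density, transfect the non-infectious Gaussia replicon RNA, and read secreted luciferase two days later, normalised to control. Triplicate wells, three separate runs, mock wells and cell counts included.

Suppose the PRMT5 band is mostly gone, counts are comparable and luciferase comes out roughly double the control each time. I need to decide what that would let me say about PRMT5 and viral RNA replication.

Let's draw the path from transfected RNA to light. A luciferase replicon assay relies on the signal coming from replication, which can fail when the reporter is translated straight from input RNA. In the standard hepatitis E construct, though, Gaussia replaces part of ORF2 and is made from subgenomic RNA, which requires a negative strand first. So our system has the property we need, and S10-3 is an established host for it.

The comparison also assumes that both cell populations take up RNA and make and secrete protein similarly. PRMT5 affects splicing and growth, so we should ask whether depleted cells still qualify. Comparable counts remove the main worry, cell number. To explain the result, delivery or output per cell would have to double consistently, whereas we'd more readily expect PRMT5 loss to leave protein output similar or reduce it. That makes this a less likely explanation, and a capped control reporter mRNA would check it cheaply.

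Then we have Cas9 cutting elsewhere. Our non-targeting cells match the lentivirus and Cas9 exposure, but not guide-specific damage. An off-target edit would need to be common in the population and happen to favour the replicon, while we can see that the intended protein is mostly gone. With well-chosen guides that is unlikely, and agreement between separate guides would make it remote. The residual band is ordinary for an edited pool and would, if anything, dilute the effect.

So we can say that PRMT5 depletion increases hepatitis E replicon activity about twofold in S10-3 cells, supporting a role for PRMT5 in restricting viral RNA replication. We haven't yet shown which step it affects, whether it acts directly, or whether methylation is required. For this project, the natural next experiment is rescue with guide-resistant wild-type versus catalytically inactive PRMT5.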